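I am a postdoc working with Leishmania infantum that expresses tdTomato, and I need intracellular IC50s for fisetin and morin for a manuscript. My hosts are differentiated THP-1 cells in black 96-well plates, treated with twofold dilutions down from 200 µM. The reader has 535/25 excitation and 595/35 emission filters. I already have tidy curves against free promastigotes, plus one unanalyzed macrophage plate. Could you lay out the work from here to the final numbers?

A plate reading is the sum of all the light that passes the filters, whether tdTomato emitted it or not. Flavonols fluoresce mostly green, but in macrophage cultures aglycones like yours can register in the red from tens of micromolar upward. Washing and subtracting blanks may leave this background in place, flattening the curve. Cell-associated compound is the likely, unproven source, and your promastigote curves cannot vouch for an assay with host cells. Base the manuscript on amastigote counts.

1. Follow an untreated infection over time to choose the endpoint. A 48-hour treatment is reasonable, but signal may fade after the second day of infection.
2. Infect and treat chamber slides and plates together, including vehicle and a miltefosine series.
3. Give uninfected macrophages every concentration, then wash and read them. Wells without cells cannot reveal retained compound.
4. Flag any dose where that background exceeds vehicle variation, or where infected-well signal climbs with dose. Evidence on thresholds is thin, so establish them with your own cells and filters.
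5. Fix the slides, stain with Diff-Quik or Giemsa, and count amastigotes in 200–500 macrophages per culture under oil immersion.
6. Compute the infection index as percentage infected × mean amastigotes per infected macrophage. Fit 100 × (1 − treated index/vehicle index) against dose by nonlinear regression. These are your IC50s.
7. For unflagged doses, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a supporting curve only if they bracket 50%, and otherwise list the individual inhibitions. Subtracting dose-matched cell blanks might rescue flagged wells, but trust this only if counts confirm it.
8. Check that miltefosine agrees between readouts. This tests the reporter without ruling out flavonol interference.
9. Measure THP-1 toxicity over the same exposure and report CC50/IC50. Values around 1 or lower suggest that host damage could explain the effect.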